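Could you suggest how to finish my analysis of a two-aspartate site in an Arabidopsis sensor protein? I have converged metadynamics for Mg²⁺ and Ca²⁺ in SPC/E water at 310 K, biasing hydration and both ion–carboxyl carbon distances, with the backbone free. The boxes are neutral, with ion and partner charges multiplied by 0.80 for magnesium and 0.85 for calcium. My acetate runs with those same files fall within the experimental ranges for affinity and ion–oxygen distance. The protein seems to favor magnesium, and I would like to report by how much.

You can proceed with the runs you have. An apparent magnesium preference is suspect when both systems share a factor of 0.8, which can leave calcium underbound by approximately 3 kJ/mol at one carboxylate. Your ions have their own factors, and both reproduce acetate binding in your setup. That source of error is absent, so there is nothing to refit or correct.

First, discard the initial transient and reweight each trajectory to recover unbiased populations. Call the ion bound when it lies within 0.4 nm of either carboxyl carbon. Record the bound population Pb, the unbound population Pu and the volume Vu available to the unbound ion.

Second, put both results on the standard scale:

ΔG° = −RT ln(Pb/Pu) − RT ln(Vu/1.661 nm³) + RT ln(γion·γsite/γcomplex).

At your temperature, RT is 2.58 kJ/mol. If the ionic strength I is low, obtain each activity coefficient from log₁₀γ ≈ −0.52z²√I, where z is the charge of the species.

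Third, subtract the calcium value from the magnesium value, so that a negative answer means magnesium is favored. Estimate the uncertainty from trajectory blocks or independent runs.

Fourth, repeat the analysis with a few other cutoffs, including one that admits solvent-shared pairs, and note whether the ranking holds. Your backbone was free to move, so you do not need the extra conformation that a restrained calculation would call for.

Finally, present the protein's difference next to the one you already have for acetate. If it is clearly larger, attribute the preference to the site. If they lie within a couple of kJ/mol, describe the site's contribution as unresolved. Present the number as a prediction, since agreement for acetate does not establish accuracy for proteins, and compare it with measured affinities if any become available.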